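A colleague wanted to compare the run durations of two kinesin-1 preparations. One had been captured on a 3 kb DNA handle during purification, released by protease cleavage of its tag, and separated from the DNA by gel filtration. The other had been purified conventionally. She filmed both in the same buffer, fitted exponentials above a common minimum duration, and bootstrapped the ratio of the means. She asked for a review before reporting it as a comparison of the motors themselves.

A run in a movie lasts until the motor escapes the microtubule, and it may include detachments too brief to see. This matters when a motor trails a large, free cargo. Kilobases of DNA slow its diffusion and probably give it more chances to rebind, so measured runs can be longer by something like a third to a half even though drag is negligible. In that situation, a longer duration need not mean a lower intrinsic detachment rate.

Her motors had been cut from the DNA and separated from it before imaging. Both preparations therefore diffuse as bare kinesin, and neither has a cargo to hold it near the track after detachment. Any brief rebinding native to the motor belongs to the usual baseline.

Her analysis is sound as it stands. The shared buffer and minimum duration make the fits comparable, and the bootstrap supplies the uncertainty. She should report both means and their ratio with its confidence interval. No cargo correction or DNA-length series is needed.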